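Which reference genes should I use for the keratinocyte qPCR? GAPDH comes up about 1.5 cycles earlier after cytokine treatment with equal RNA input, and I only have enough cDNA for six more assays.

I'd try RPLP0 and TBP, with PPIA as a third if you can spare it. A 1.5 cycle shift is nearly threefold, and GAPDH may well be induced because inflammatory cytokines can increase glycolysis. Avoid B2M, which responds to interferon and TNF, and ACTB if the cells change shape.

Run the two across all samples, leaving four assays for targets. If each stays within about half a cycle between treatments, normalise to their mean Cq. If they disagree, use PPIA to decide. If both also come up 1.5 cycles early, suspect RNA quantification or reverse transcription instead.

Test the primers on spare cDNA first. If your targets are abundant, diluting the remaining cDNA fivefold costs only about 2.3 cycles and buys you many more assays.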